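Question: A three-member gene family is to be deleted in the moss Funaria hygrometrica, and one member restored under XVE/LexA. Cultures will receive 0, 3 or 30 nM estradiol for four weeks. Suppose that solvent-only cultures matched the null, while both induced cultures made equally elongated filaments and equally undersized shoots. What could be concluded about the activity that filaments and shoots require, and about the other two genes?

Model answer: Leaky expression cannot account for the recovery, since uninduced cultures would match the null. The weakness lies in inferring a whole curve from two similar points. Their agreement says nothing about the order of events beneath them, and does not prove that nothing changes far above them.

It would therefore be unsafe to conclude that filaments and shoots have one threshold, or that full-sized shoots need a specialized paralogue. In Physcomitrium patens, graded XVE rescue can be over by 1 nM, yet certain lines keep responding up to 1 µM, for reasons unknown. Either is possible, though unestablished, in Funaria.

The experiment should add 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM, ordering the traits by first appearance, because transcripts may be too scarce there for RT-qPCR to rank. It also needs 1 µM, followed by titration down to 1 nM if expression or rescue increases. Lastly, plateau transgene abundance should be divided by the summed wild-type abundance of all three genes. A transgene can exceed its native counterpart and still undersupply the family, while a large excess can also impair growth.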